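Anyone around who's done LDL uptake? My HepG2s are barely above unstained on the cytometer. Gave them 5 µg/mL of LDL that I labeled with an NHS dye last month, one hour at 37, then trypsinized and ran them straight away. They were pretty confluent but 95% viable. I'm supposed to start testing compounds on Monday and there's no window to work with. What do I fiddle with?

Most likely your LDL receptors are turned down by confluence and serum. Replate to reach 60 to 70% confluence, give them 24 hours in 5% lipoprotein-deficient serum (or overnight serum-free), then try 10 to 20 µg/mL LDL for 3 to 4 hours.

Next I'd suspect the probe. LDL oxidizes and aggregates in storage, and heavy NHS labeling modifies the apoB lysines needed for binding. Trypsin matters little once LDL is internalized.

Before Monday, compare your prep with fresh commercial DiI-LDL on fed and depleted cells, checking that your laser and filter suit each dye. Include 1 µM statin overnight as a positive control and 20-fold excess unlabeled LDL to define background. If only the commercial probe works, switch to it, and don't freeze or vortex it.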